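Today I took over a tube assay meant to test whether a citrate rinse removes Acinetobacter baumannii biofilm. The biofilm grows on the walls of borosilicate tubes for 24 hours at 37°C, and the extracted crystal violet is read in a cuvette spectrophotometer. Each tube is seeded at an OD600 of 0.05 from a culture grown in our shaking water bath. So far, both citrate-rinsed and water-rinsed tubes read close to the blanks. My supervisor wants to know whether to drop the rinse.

Calling the rinse ineffective now would confuse having little biofilm to remove with failing to remove it. The shaking bath is my first suspect. In this species, a shaken starter gives much less biofilm on glass than a static one, even after both are diluted to the same OD. Quorum-sensing signals that build up in still cultures may explain this, although that has not been tested directly.

I will put a fresh colony into low-salt LB and leave it unshaken for about 24 hours at 37°C. At harvest I will mix it, read the OD600, and dilute at once, using a starter volume equal to 0.05 times the final volume divided by the measured OD.

I do not know how large the benefit will be in tubes. I will therefore seed them from three independent static starters and three shaken starters of equal age, then take the ratio of their blank-corrected signals. Once the controls are strong and their scatter is small beside the loss we care about, I will retest both rinses using only static starters.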